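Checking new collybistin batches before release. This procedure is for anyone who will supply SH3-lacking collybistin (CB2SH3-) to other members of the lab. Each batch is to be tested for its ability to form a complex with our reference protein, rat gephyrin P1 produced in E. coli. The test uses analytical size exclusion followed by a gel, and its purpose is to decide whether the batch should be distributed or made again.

1. Reserve gephyrin's higher oligomers as the test reagent. Collect them at an apparent mass of about 1.2 MDa during preparative size exclusion, apart from the trimers at about 315 kDa. They resemble aggregate on the trace, but they are enzymatically active and assemble with collybistin. Trimers in plain buffer give no detectable complex, so using them would condemn good batches.

2. Mix 1.5 nmol of higher oligomers, 1.5 nmol of CB2SH3- and 1.5 nmol of Folch fraction I brain lipids in dodecyl maltoside (DDM) micelles, in 90 µL altogether. Oligomers and lipid together give the highest yield.

3. If only trimers are available, use them with Folch. Expect less complex, about what oligomers give without lipid. Do not substitute DDM alone, which does nothing for assembly, or a defined phosphoinositide, whose ability to rescue trimers remains an open question.

4. Prepare the same reaction with a previously accepted collybistin batch. Use the same gephyrin pool and lipid stock, because the pool affects yield and Folch is an undefined mixture.

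5. Prepare each protein alone with Folch-DDM. The lipid shifts collybistin's own elution, so a lipid-free control would mislead.

6. Hold all samples on ice for 30 minutes, then run them on Superose 6 at 4°C with 0.01% DDM in the buffer. Keep to these amounts, as the behavior may differ at other concentrations.

7. Put the void fractions on a gel. The complex elutes there, but so does aggregate, and the position gives no true mass. If either protein alone produces a comparable void peak, address aggregation before judging binding.

8. Make the decision against the accepted batch. If that batch also fails, check the gephyrin pool and lipid, then repeat. If only the new batch fails, remake it. Release it when both proteins reach the void in amounts similar to the reference and the controls are clean.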